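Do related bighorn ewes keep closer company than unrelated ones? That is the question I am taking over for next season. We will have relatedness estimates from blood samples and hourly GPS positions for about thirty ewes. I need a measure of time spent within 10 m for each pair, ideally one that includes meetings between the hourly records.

The tempting route is to fit a continuous-time correlated random walk to each ewe, predict every minute and use only those positions. But with half-hourly fixes, interpolation lowers some pairs' contact rates in mule deer, and in one or more wild pig populations it does so even while revealing extra pairs. I don't know whether bighorn data behave that way. If they do, I could understate the very associations I'm trying to explain.

So I'll fit the tracks and keep the raw rates beside them. My window will be an hour, to match the collars, and it will count if any predicted minute is within 10 m. Then I'll list the pairs that appear, disappear, strengthen and weaken.

Should frequent companions weaken, I'll redo a few with the fixes, timestamps, cutoff, time tolerance and daily denominator held equal, checking whether each raw contact survives somewhere in its hour. If practically all do, the consistently scored interpolated rates will serve. Otherwise I'll test relatedness against both measures and show both results.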